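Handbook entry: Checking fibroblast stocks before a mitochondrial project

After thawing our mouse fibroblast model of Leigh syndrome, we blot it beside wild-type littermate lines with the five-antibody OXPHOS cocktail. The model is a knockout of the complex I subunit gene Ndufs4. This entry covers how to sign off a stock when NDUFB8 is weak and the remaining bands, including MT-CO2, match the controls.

1. Note the genetic lesion. When mitoribosomes are faulty, MT-CO2 can stay normal despite complex IV deficiency, so COX4 and enzyme activity must be checked. This knockout removes a structural part of complex I, so the ordinary reading applies.
2. Divide each band by total lane protein, then by the wild-type mean, to correct for loading and put the markers on one scale.
3. Repeat with an independent lysate to exclude a preparation fault.
4. Record "complex I marker reduced, other markers preserved" and release the stock, since that pattern fits its genotype.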